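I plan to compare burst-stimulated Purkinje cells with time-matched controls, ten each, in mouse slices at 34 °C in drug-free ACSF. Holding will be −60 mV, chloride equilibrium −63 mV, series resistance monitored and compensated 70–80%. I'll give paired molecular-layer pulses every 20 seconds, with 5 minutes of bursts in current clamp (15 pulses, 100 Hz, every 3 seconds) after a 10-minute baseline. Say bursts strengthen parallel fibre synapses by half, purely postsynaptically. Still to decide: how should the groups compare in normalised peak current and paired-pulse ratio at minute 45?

Without blockers, molecular-layer stimulation recruits interneurons as well as parallel fibres. Bursts could alter that inhibition in the stimulated group alone, so time-matched controls would not cancel it. Its size, however, depends on driving force, which is about 3 mV for chloride against roughly 60 mV for excitation. An inhibitory conductance as large as the excitatory one would therefore contribute only about 5% of the current, and disynaptic inhibition arrives late relative to the excitatory peak. Mimicking or erasing a 50% gain would require a change around ten times the excitatory conductance. Imperfect dendritic clamp allows somewhat more contamination and shunting, particularly on the second pulse, but is unlikely to bridge that gap.

Voltage error also fails to cancel exactly, because potentiated currents are larger. As a rough example, 2 MΩ of residual series resistance gives 0.6 mV of error at 300 pA and 0.9 mV at 450 pA, compressing the gain only slightly. Drift in access is monitored, while rundown from prolonged recording should be shared by both groups.

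At minute 45, normalised peak current should therefore be about 150% of baseline in burst-stimulated cells and about 100% in controls, or a ratio near 1.5 if both drift. A purely postsynaptic gain scales both responses equally, and presynaptic after-effects of the bursts should have faded during the intervening 30 minutes. The paired-pulse ratio should remain facilitating, close to its baseline and similar in the two groups.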